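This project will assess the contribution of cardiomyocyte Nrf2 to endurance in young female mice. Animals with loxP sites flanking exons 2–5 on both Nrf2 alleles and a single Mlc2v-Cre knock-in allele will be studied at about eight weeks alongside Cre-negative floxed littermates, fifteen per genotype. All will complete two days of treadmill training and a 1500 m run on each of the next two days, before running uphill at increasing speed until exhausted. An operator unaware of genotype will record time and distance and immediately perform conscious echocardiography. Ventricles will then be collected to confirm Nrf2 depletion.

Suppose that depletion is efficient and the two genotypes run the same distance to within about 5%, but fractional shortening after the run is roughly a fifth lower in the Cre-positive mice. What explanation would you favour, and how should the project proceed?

Mlc2v-Cre is a knock-in, so Cre-positive mice also lack one working copy of the ventricular myosin regulatory light chain gene. Could that explain the weaker contraction? It is unlikely, because the remaining allele normally maintains the protein level, and young heterozygotes have essentially normal cardiac function.

I therefore favour Nrf2 loss as the cause of the lower fractional shortening, with enough reserve remaining to preserve endurance. Similar distances also make unequal exertion an unlikely explanation.

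Report preserved endurance with reduced post-exercise systolic function. Next, perform echocardiography before running and during recovery, recording heart rate, to establish whether exercise provokes the deficit and whether it resolves, and measure ventricular oxidative damage.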